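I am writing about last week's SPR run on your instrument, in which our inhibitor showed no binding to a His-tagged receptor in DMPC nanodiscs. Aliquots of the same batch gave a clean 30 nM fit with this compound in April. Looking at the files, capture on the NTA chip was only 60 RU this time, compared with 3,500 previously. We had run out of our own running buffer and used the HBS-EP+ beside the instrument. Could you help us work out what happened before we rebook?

The HBS-EP+ is almost certainly the cause. It contains 3 mM EDTA, which strips the nickel that an NTA chip needs to capture His tags. Your capture was under 2% of April's, so an inhibitor signal of, say, 10 RU then would now be below 0.2 RU and lost in the noise. The run therefore says nothing against your compound or receptor, and the chip should be reusable.

For the repeat, bring your April buffer, or use 10 mM HEPES, 150 mM NaCl, pH 7.4. Please avoid HBS-P+ as well, because both it and HBS-EP+ contain 0.05% P20, a detergent that can disrupt nanodiscs. Use a fresh receptor aliquot, discarding any diluted in last week's buffer.

Flush out the old buffer and prime several times with the new one. Condition the chip with 350 mM EDTA for one minute, wash thoroughly, and load 0.5 mM nickel chloride for one minute. You should see a small, stable rise of a few tens of RU. Then inject nanodiscs at April's concentration and contact time. This takes around half an hour, and capture returning to thousands of RU confirms the diagnosis before you commit any compound. Once the baseline settles, run roughly 1 to 300 nM inhibitor with matched DMSO, blanks and solvent correction, ideally with empty nanodiscs on the reference surface.

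If capture stays low, inject another His-tagged protein known to capture well. If that also fails, replace the nickel solution and then the chip. If it captures normally, check your aliquot for aggregation by size exclusion and for tag loss by anti-His blot, and try another aliquot or preparation if either shows a problem.

You can go ahead and rebook, with the capture test at the start of the session. A litre of filtered buffer should comfortably cover the priming, dilutions and run.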